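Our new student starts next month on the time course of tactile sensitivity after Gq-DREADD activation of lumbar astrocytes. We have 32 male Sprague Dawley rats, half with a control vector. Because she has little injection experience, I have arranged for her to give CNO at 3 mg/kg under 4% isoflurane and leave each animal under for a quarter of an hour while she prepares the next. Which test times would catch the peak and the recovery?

Change the dosing first, because your schedule may leave no peak to catch. Low-threshold input from touch and movement during early activation appears to decide whether nociceptive synapses strengthen or weaken. Rats kept anesthetized through that window will probably stay near baseline on every test day.

1. Train her to inject conscious rats intraperitoneally, and habituate the animals to her grip.
2. Take baselines, inject, and let each rat move freely at once. Keep handling uniform and film the next 15 minutes.
3. Test at about 1.5, 4.5, 24 and 48 hours. Expect lower mechanical thresholds that recover in roughly two days.
4. At each time, calculate every rat's change from baseline, then subtract the control-vector mean from the DREADD mean. Both groups must receive CNO.
5. If any rats are dosed asleep, analyze them separately with their own vector controls, using the awake rats as a positive control.

A quick whiff of isoflurane has not been shown to be safe for this effect. The sensory explanation also rests mainly on recordings, so pilot any compromise beside awake dosing.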